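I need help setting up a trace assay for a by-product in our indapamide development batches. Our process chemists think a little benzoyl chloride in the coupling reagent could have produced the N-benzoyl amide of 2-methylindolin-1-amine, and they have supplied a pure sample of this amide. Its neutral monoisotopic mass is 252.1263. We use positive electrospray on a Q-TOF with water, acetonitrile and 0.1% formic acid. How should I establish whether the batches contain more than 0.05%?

Build the assay on the ordinary protonated molecule at m/z 253.1335.

The choice takes more thought when an N-aminoindoline has a free amino group. Such compounds oxidise readily and may be seen mostly as [M+H−2H]⁺, which is why impurity C is first sought at 147.0917 instead of 149.1073. Your by-product is an amide, however. Its amino group is acylated just as it is in indapamide, which gives a normal [M+H]⁺, so there is no reason to shift the target mass.

1. Dissolve the supplied amide and inject it in full scan at low collision energy. Confirm the expected ion and note the retention time, as you would for any new analyte.

2. Extract 253.1335 with a window of ±0.003 Da. Widen or tighten this according to the mass error you observe.

3. Adjust the gradient until the amide is well separated from indapamide. The drug will be present in roughly two-thousandfold excess and could suppress a coeluting trace component.

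4. Prepare calibration solutions that bracket the limit, with drug substance present. If your test solution contains 1 mg/mL of indapamide, 0.05% corresponds to 0.5 µg/mL of the amide. Allow for any amide already in the material you spike.

5. Inject replicate preparations spiked at the limit. Verify recovery and precision, and make sure that the signal-to-noise ratio is comfortably above ten.

6. Run the batches with blanks and periodic check standards to reveal carryover or drift. Divert the main drug peak to waste to keep the source clean.

7. Accept a peak when both accurate mass and retention time agree with the standard. Divide its calculated concentration by the concentration of the test solution and multiply by 100 to obtain the percentage.

With those checks satisfied, a batch showing no peak at 253.1335 can be reported as below your limit.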